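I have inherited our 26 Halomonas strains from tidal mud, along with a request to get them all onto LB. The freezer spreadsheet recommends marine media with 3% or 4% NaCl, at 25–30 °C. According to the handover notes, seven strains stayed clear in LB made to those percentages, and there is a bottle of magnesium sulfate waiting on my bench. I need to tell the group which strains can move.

What do those clear tubes tell me? They rule against one recipe at most. Salt requirements shift with the base medium, often upwards in LB. Losing the other marine salts lowers total salinity, which might contribute, although the mechanism is unknown.

So I will change NaCl before opening the magnesium. At 8%, I can expect most of these failures to grow unsupplemented. My default will be 80 g total NaCl, 10 g tryptone and 5 g yeast extract per litre. Our Miller powder already supplies 10 g NaCl, so I add 70 g, or 10 g for the 2% fallback.

I will preculture every strain in both at 28 °C, with its marine medium checking viability, and give frozen inocula 14 days. Replicate curves, started at OD600 0.05 and separately blanked, will let me choose by rate and peak density. Any rescue must survive another passage.

Only strains failing at their listed salt, 2% and 8% remain on marine media. Magnifying that into a magnesium requirement would be premature until I see magnesium restore growth.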